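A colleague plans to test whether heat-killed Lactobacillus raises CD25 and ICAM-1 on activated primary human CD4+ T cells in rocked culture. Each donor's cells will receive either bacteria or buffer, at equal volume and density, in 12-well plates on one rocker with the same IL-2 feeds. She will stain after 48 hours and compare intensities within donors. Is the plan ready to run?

Rocking can leave activated CD4+ T cells with less CD25 and ICAM-1 than static cells have, even in IL-2. That matters when someone reads a static versus rocked difference as the effect of lost contact. Since results differ between labs, such a claim calls for checking both markers in matched static and rocked plates.

Here, every well shares the rocker, plate type and feeding, and the question concerns rocked culture only. Whatever motion does to the baseline is already represented in the buffer wells. Rocked CD4+ T cells also remain able to raise both markers in response to bacteria. Her comparison is therefore valid, and a static arm would answer a question she is not asking.

She should gate on live cells, record intensity and percent positive, and calculate log2(bacteria intensity / buffer intensity) for each marker and donor. The plan can run as written, with those paired ratios reported as the response to Lactobacillus in rocked culture.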